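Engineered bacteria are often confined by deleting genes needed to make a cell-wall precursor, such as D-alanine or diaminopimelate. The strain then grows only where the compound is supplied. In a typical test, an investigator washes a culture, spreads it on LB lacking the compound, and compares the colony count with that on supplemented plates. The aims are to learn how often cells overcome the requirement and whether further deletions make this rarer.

An escapee is counted only if it survives long enough to form a colony. Cells that barely restore wall synthesis probably burst on LB, so the assay should also be run with osmotic protection. For D-alanine escape in E. coli, counts can be about an order of magnitude higher, and differences between strains can fade. This estimate rests on few strains, and nutrients may contribute, so each strain needs its own measurement.

To prepare protective plates, autoclave 200 g/L sucrose with 10 mM magnesium sulfate, then add an equal volume of separately autoclaved 75 g/L brain-heart infusion with 20 g/L agar. For viable counts, supplement each medium with 200 µg/mL D-alanine and 50 µg/mL diaminopimelate as required. For selection, omit each required supplement singly and, in double auxotrophs, both together.

Spread the same washed, independent cultures of parent and derivative on both media. Incubate at 37°C until counts plateau, and verify colonies on their original selective medium. Divide verified escapees by viable cells plated, giving frequencies and strain ratios with confidence intervals for each medium. The highest frequency governs the containment claim.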